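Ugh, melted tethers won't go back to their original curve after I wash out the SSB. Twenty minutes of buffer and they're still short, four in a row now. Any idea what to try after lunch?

My best bet is that the SSB is still bound and blocking reannealing. If it's E. coli SSB or similar, it can sit on ssDNA for hours in plain buffer, but it transfers readily to another strand. Flow in about 1 µM of a long oligo(dT), or 0.1 mg/ml poly(dT), for five to ten minutes while holding at 20 to 30 pN to loosen the wrapping. If that stalls, or you have no competitor, try 0.5 to 1 M NaCl at the same force. Then return to your usual buffer and wait a few minutes at about 5 pN before pulling again.

The next possibility is that melting itself changed the DNA. A strand can peel from a nick or free end and wash away, leaving ssDNA, which is shorter than duplex below roughly 6 pN and longer above it. Look for a shrunken or missing 65 pN plateau even after stripping. Washing won't repair that, so use fresh DNA handled with wide-bore tips, melt only partway, and stop the flow while overstretched.

Less likely, SSB is bleeding off the tubing and walls and rebinding. That calls for cleaning and repassivating the cell, then keeping competitor in the wash.

To tell these apart, start after lunch by melting one fresh tether in a protein-free channel, with the same hold time and flow. If it doesn't recover, the trouble is the DNA or the melting protocol. If it recovers there but fails in the washed SSB channel, you have carryover. If it recovers in both, add SSB and try the competitor. Also overlay the four curves you already have, since sawtooth rips would suggest protein-held loops or DNA stuck to a bead, which a few slow pulls may free.

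If nothing restores the curve, use one tether per measurement, with its own baseline recorded first. Keep today's four, as their binding data may be perfectly usable.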